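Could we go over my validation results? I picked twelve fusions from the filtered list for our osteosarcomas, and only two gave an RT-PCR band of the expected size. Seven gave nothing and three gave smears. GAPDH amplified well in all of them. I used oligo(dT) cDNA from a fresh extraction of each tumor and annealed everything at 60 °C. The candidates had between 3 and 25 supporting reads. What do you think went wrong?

I suspect the oligo(dT) priming first, with some false calls mixed in. GAPDH is short and abundant, so it amplifies even from cDNA that misses rare junctions.

1. Reverse transcription may not have reached junctions several kilobases from the poly(A) tail. Remake the cDNA with random hexamers and about 1 µg of DNase-treated RNA, including a no-RT control.

2. Some candidates are probably artifacts, especially those with few reads. Inspect them in IGV and drop any supported only by duplicates, repeats or paralogs. If your list pools several callers, favor candidates they agree on, since one noisy caller can supply most of the false calls.

3. The PCR may need tuning, particularly for the smears. Check primer orientation against the assembled junction, aim for 100 to 200 bp products, and try a 56 to 66 °C gradient for 35 cycles, with less template if smearing persists.

4. The fresh extractions may lack the fusion, since osteosarcomas vary between regions in subclones and tumor content. Use the sequenced RNA where possible.

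To separate these quickly, take the three best-supported failures and one success, and test your current cDNA beside random-primed cDNA from both extractions. Rescue in both new preparations implicates priming, while rescue only in the original RNA points to sampling.

If they still fail, try nested PCR or look for matching breakpoints in any genome data before dropping them. Sanger sequence every product, including your two existing bands, because size alone doesn't confirm a junction.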